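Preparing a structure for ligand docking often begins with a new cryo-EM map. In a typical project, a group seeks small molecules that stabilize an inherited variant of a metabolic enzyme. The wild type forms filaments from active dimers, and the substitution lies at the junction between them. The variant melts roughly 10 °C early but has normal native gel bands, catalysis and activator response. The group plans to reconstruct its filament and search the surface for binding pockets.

Pick free dimers first, and choose the docking target only after seeing which species dominates. A junction substitution with reduced stability can leave almost no filaments on grids. Functional assays miss this because dimers can catalyze and respond to activator, while oligomer bands do not prove long polymers. Tracing rare filaments could direct docking toward pockets that most particles lack.

Verify the contact in the wild-type structure and confirm ΔTm, the variant's melting temperature minus the wild type's, side by side. A negative value is suggestive only, as it may reflect domain instability. Blob-pick at dimer dimensions with a box 1.5–2 times the longest axis, add a larger pick for tetramers, and omit helical symmetry. Introduce tracing if micrographs or reference-free classes contain filaments. Judge their absence against wild type frozen in the same buffer at equal concentration, and screen every ligand condition separately after a solubility check.

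This guidance rests on limited imaging. Some junction variants still polymerize, and grid populations do not establish the form present in cells.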